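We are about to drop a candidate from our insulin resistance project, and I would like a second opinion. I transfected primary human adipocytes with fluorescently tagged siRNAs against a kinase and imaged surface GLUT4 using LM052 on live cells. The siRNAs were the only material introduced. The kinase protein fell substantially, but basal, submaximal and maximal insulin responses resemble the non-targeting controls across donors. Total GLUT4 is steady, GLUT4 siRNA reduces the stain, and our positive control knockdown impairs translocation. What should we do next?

Finish the standard analysis and, if the estimates are tight, move the kinase down your list. I would hesitate if you had followed an introduced, tagged GLUT4. Those constructs can traffic convincingly and still overlook the consequences of depleting a regulator, so their negatives need confirmation in cells without the construct.

In your experiment, only the siRNA carries a tag. LM052 is detecting the adipocytes' own transporter, and your GLUT4 knockdown supports its specificity in this cell type. You therefore already have the measurement that such a confirmation would supply.

Within each donor and insulin dose, divide surface staining after kinase depletion by staining in the non-targeting control. Summarise the log ratios across donors with a confidence interval, treating donors as the replicates. Show the positive control and total GLUT4 on the same figure. If the intervals exclude an effect large enough to interest you, record that this degree of kinase depletion leaves surface GLUT4 essentially unchanged, and turn to the next candidate. If they are wide, add donors.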